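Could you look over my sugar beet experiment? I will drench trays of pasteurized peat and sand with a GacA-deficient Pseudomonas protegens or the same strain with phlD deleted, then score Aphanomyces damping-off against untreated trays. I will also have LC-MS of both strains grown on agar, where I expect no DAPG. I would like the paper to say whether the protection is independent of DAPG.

A claim of independence based on those two strains could discard a pathway that matters. Both retain the machinery for converting phloroglucinol to DAPG, and unsupplemented agar will not reveal it. With peas, protection by a gacA mutant holds up without phlD yet weakens without phlA. Phloroglucinol from the surroundings is one possible reason. That evidence covers a single strain, so test yours on beet.

First, delete phlA in frame in your gacA parent, since it acts after phlD. Put all three strains in the same tray experiment. This is the most valuable change.

Next, plate them on potato dextrose agar with 50 µg/mL phloroglucinol, including solvent and phloroglucinol-only controls, and measure inhibition and DAPG.

Should only the phlA mutant protect poorly, while feeding rescues the phlD mutant but not the phlA mutant, suspect an outside precursor. Complement phlA, compare colonization and assay the trays for both compounds. If both deletions reduce protection, internal synthesis is likely. Write that the strain's own DAPG is probably dispensable only if neither does.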